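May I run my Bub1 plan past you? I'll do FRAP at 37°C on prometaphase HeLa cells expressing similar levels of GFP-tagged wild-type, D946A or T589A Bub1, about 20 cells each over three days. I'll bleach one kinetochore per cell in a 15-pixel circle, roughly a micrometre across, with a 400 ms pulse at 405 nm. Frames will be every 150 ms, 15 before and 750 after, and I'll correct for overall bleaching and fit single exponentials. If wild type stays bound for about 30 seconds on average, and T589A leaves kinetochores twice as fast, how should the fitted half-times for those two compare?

The signal is the fluorescence of all GFP inside the circle, including both kinetochore-bound and free Bub1. Bound fluorescence returns as bleached molecules leave and fresh ones replace them. At steady state, with an ample free pool and fast diffusion, the recovery rate equals the dissociation rate. One small bleach spot should remove only a small share of the cell's supply.

Free Bub1 could give a recovery of its own, and would do so even if there were no kinetochore exchange at all. With a rough diffusion coefficient of a few square micrometres per second, however, it refills a one-micrometre spot in about a tenth of a second, and the surrounding depletion fades within a second or so. Without exchange, the trace would show a quick step and then stay flat. Diffusion would have to take several seconds to blur the comparison appreciably, so subtracting local cytoplasmic signal or omitting the first few frames is sufficient.

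Movement could also imitate or hide recovery, since prometaphase kinetochores can leave the circle and unbleached sisters can enter it. This calls for the usual tracking of the bleached spot and rejection of traces that lose focus, but it should not impose a common rate on properly followed kinetochores.

The recording must also be long enough to define the plateau. A mean residence of 30 seconds corresponds to a half-time of 30 × ln 2, or about 21 seconds. The 750 frames cover about 112 seconds, more than five half-times, so wild type completes roughly 98% of its recovery and the mutant essentially all of it.

The fitted half-times should therefore be about 21 seconds for wild type and 10 seconds for T589A. The mutant's half-time should be about half that of wild type, a difference this design can readily resolve.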